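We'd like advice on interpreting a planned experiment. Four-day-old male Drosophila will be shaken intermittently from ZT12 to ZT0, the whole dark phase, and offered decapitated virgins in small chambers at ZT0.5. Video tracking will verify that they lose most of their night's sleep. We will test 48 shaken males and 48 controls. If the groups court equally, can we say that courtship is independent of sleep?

Most reviewers would ask whether the flies really stayed awake, and your tracking will answer that. The harder problem is the leap from one exposure to all exposures. A function can withstand a given loss at one time of day, yet give way when the loss is longer or falls later.

Male courtship behaves this way. It stays close to normal after ZT12-ZT0 shaking, declines after ZT16-ZT4, and drops severely after sixteen hours. Dawn arousal might conceal the need for sleep, but that remains a hypothesis, and the later window also moves the test. Your claim of independence would therefore overlook a real vulnerability.

You could report only that this schedule caused no detectable morning deficit. To go further, shake from ZT12 to ZT4 at 15 seconds per minute and test half an hour later beside rested males. Include a group shaken from ZT20 to ZT4 at 30 seconds per minute. Since both receive 240 minutes of shaking and stop together, better courtship after the shorter window would point to extended sleep loss rather than physical wear.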